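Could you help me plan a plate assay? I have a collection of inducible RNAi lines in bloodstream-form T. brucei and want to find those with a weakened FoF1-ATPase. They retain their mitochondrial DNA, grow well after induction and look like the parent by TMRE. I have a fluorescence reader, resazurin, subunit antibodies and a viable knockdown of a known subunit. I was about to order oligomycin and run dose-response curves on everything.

Normal readings like yours arise because these cells carry far more ATPase than they need to keep the mitochondrion polarized. A drug can expose the lost reserve, but the choice of drug matters most. Expect oligomycin to shift only about twofold even after severe depletion. Carboxyatractyloside, which stops the ADP/ATP carrier from delivering ATP, can shift tenfold to nearly a hundredfold, so build your screen around it.

1. Check its cost and solubility. The 1 µM that works after permeabilization is far too little for intact cells, where you may need millimolar amounts.
2. Run both drugs on your known knockdown and the parent, each with and without inducer. Keep whichever gives the larger shift relative to replicate variation. The evidence covers only a little ground, so this pilot matters.
3. Induce for about four days to let existing complexes disappear, adjusting by immunoblots and growth curves. Examine any line that starts dying early and directly instead.
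4. Place each induced culture beside its uninduced partner on one plate, with separate drug-free controls. Use nine or ten threefold-spaced doses, taking the highest from the pilot.
5. Read resazurin, fit the curves and divide the uninduced EC50 by the induced EC50. If uninduced cells never reach half inhibition, use the top dose as the numerator and report a lower bound.
6. Set your hit threshold from the spread of log ratios in repeated parental assays.
7. Look for loss of FoF1 monomers and dimers on blue native immunoblots. Accumulating free F1 points toward an Fo defect.
8. Blot for the carrier, since faults in it or in ATP supply could also score. Then measure ATP-driven polarization with safranin O in permeabilized cells.

Treat the ratio as a flag for follow-up. It does not tell you how much complex is missing, and assembly factors may respond differently from structural subunits.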